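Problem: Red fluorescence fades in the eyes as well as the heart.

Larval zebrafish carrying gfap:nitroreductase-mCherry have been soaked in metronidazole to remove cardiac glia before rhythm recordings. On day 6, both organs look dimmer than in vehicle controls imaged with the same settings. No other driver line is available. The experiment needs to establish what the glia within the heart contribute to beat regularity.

Soaking exposes every population that expresses the enzyme, so neural injury may be affecting your recordings. Keep the line and switch to caudal vein injection, which can deplete cardiac cells with no detectable retinal loss.

A low calculated body-wide concentration is no reason to reject this fix, because venous blood carries the bolus to the heart first. Nor does entry into nervous tissue guarantee enough drug there to kill cells.

Test doses and single or daily injections between days 3 and 5, with matched vehicle controls. On day 6, subtract background and compute 1 − treated mean / vehicle mean separately for cardiac and retinal mCherry. Keep the smallest exposure that depletes the heart, and reduce it if the eyes still fade.

Retinal sparing has only limited support, so verify that your confidence interval rules out unacceptable loss. Plan on 16 × (standard deviation / smallest important difference)² larvae per group. Check the brain directly, and confirm any rhythm change by laser ablation with its own control.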